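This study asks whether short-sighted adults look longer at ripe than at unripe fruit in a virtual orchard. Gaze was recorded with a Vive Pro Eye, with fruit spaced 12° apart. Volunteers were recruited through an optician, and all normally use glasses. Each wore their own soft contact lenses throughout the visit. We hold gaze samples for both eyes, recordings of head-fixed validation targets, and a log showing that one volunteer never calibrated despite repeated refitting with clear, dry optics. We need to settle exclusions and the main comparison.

Calibration failures call for special handling when glasses are worn inside this headset. Frames can press the rubber light-blocking flaps over the infrared illuminators, so a trackable person appears untrackable until the flaps are folded down. Here everyone wore contacts, so there were no frames to displace the flaps. Contact wearers track about as well as people needing no correction, and the standard analysis applies.

1. We will exclude the volunteer who never calibrated and report the reason.
2. For each validation target, we will drop the first half second and analyze the following second. Accuracy will be the mean angle between the gaze and eye-to-target vectors, and precision will be its standard deviation.
3. We will inspect each eye separately and count identical consecutive samples, which can indicate lost tracking. Recordings too poor to distinguish neighboring fruit will be excluded.
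4. We will size one set of gaze regions from the validation errors.
5. We will calculate each person's mean dwell time on ripe fruit minus that on unripe fruit, then report the average difference with its 95% confidence interval.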